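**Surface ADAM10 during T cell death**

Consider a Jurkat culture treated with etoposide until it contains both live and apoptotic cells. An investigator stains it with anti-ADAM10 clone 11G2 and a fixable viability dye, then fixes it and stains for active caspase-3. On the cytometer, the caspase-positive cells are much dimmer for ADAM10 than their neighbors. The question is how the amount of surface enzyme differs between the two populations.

These data cannot settle the question. Apoptotic T cells can become almost 11G2-negative even as their ADAM10 sheds more CD43. The likely explanation, drawn from simulations and inhibitor work, is that exposed phosphatidylserine holds the disintegrin domain too near the membrane for the antibody to bind. Titration will not restore access.

Abundance must therefore be measured independently. Sort intact cells by annexin V binding, confirm their caspase status, and label equal numbers on ice with membrane-impermeant biotin. After quenching and lysis, collect the labeled proteins with streptavidin and immunoblot for mature ADAM10 under denaturing conditions. An unbiotinylated sample reveals nonspecific capture, and a cytosolic protein reveals leaky cells.

For routine cytometry, use this blot and knockout cells to validate an antibody against a different extracellular site. Apply it alongside 11G2 to cold cells before fixation. For each reagent, calculate among dye-excluding cells:

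R = (apoptotic signal − apoptotic background) / (live signal − live background).

Masking is supported when 11G2 gives a far smaller R. Surface loss remains possible, and is supported when both ratios fall together.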